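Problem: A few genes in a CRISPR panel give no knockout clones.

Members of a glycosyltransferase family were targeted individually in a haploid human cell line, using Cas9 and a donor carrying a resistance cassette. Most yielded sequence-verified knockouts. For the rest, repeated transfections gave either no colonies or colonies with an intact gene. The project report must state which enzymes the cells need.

Cause: Lethality is one explanation, but a weak guide, faulty donor or inaccessible locus leaves the same result. Repeating the transfection repeats those defects. Where family members cover for one another, technical failures can outnumber essential genes.

Remedy:

1. Enter each affected gene as "Undetermined (no knockout recovered)". Avoid "likely essential".
2. Measure how often the same workflow fails on genes known to be dispensable in this line. Multiply that fraction by the panel size. If the product approaches your number of failures, all could be technical. A few controls give only a rough estimate.
3. Search for verified knockouts in the same cells. List pooled-screen predictions and knockdown results separately, since either can mislead.
4. Make conditional alleles for unresolved genes. Induce excision, confirm it by PCR and protein loss where detectable, and compare growth with uninduced cells.
5. Assign "Essential" only if verified inactivation halts proliferation, preferably in independent clones. If division continues, assign "Dispensable in these culture conditions" and report any slowing separately.

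Keep untested genes out of the essential total.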